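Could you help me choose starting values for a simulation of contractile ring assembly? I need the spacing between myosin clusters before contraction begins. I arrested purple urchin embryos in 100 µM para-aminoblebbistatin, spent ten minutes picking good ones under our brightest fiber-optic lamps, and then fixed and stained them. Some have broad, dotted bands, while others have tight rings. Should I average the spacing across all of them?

Prepare a new batch first, because your sorting probably restarted contraction. This nominally photostable drug can lose its hold after 5–7 minutes of intense white light, even without washout. Averaging in those rings would bias your starting spacing, probably downward, and even the broad bands may have begun tightening.

Raise the new embryos in darkness, fix them under dim light, and select them afterward. Use only their spacings in the simulation. Light thresholds are uncertain, so check my explanation by illuminating one live aliquot at the same temperature before fixation.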